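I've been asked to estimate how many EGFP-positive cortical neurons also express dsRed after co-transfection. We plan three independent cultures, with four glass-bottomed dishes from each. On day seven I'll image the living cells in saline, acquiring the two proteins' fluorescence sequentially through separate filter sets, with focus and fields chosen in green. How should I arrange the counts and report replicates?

Favouring attractive yellow cells would be the obvious worry, but I'll choose fields without seeing red.

The estimate does rest on two signals meaning two molecules. Whenever a detecting reagent also binds the other target, one molecule can supply both signals and inflate the overlap. Some rabbit anti-RFP antibodies do this with EGFP, making EGFP-only cells look double-positive while dsRed-only cells stay red. Replication would merely reproduce that error.

But that needs an antibody, and my living cells will never meet one. Their red fluorescence comes from dsRed itself, so antibody cross-reactivity cannot contribute, and the ordinary analysis stands.

I'll keep exposures and thresholds fixed, count about fifty green neurons per dish, and pool the four dishes into one double-positive fraction per culture. Then I'll report all three fractions and their mean, with n = 3, as co-expression measured by native fluorescence.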